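A glance at cultured nerve fibres starved of growth factor suggests that the drug jasplakinolide fully protects their scaffold, since the protein spectrin looks orderly wherever it stains. Yet some stretches have lost spectrin, for unknown reasons, and go unexamined.

In cultured inner ear tissue, high doses of cisplatin nearly erase a hair cell marker, probably by blocking protein synthesis. Cells still in place get recorded as dead. Both errors arise because the treatment removes the label used to find its targets.

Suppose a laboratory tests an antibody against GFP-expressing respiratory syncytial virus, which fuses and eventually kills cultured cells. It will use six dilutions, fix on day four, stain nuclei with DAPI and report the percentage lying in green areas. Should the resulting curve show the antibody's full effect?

Here GFP is the label and infection the injury. As with the hair cells, fading would put surviving structures in the wrong category, this time "uninfected". Untreated wells, being furthest along, would probably lose most, making the antibody look weaker.

For this virus that is only a suspicion. In mouse hepatitis virus cultures, however, dying fused cells, called syncytia, do lose GFP while remaining attached. To check, find syncytia as clusters of DAPI-stained nuclei without consulting GFP, choosing cutoffs that find almost none in equally dense uninfected wells. Then overlay the green channel to see how many are dark, and report syncytia alongside GFP area and cell number.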